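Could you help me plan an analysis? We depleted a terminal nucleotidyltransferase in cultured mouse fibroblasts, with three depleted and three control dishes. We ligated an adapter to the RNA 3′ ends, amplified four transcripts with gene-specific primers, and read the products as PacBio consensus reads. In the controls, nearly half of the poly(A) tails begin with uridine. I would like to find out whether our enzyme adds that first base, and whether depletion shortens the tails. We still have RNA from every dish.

Make ribodepleted, random-primed RNA-seq libraries from the remaining RNA, and confirm that first uridine before assigning it to an enzyme. Ligation-PCR amplicons can show uridine rivaling adenosine at the start of the tail when other preparations find little. An accurate consensus read only tells you what survived ligation and PCR, and all six dishes went through those steps.

1. Look at your reverse transcription primer. If it ends in several thymidines, it favors A-ended RNA and cannot fairly count U-only or U-ended tails.
2. Extract the bases between UTR and adapter. Check the boundary against the genome so that leftover UTR is not scored as tail. At each position, divide the uridine count by the number of tails reaching it.
3. In the new libraries, score reads spanning the same four junctions in both conditions. This is the decisive step, because it bypasses adapter-anchored, gene-specific PCR. A few dozen reads per transcript and condition can separate about half from a few percent, though a modest depletion effect needs more. Direct RNA sequencing also avoids PCR, but its scattered uridines may be homopolymer miscalls. Sanger clones of your products check only sequencing and processing.
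4. For each transcript, compare whether non-A bases occur, how common they are and where they sit. Give the counts for every method.
5. If the first-position uridine holds up, look for uridine followed by adenosine within single reads, and then ask whether depletion changes it. Otherwise, describe it as a possibly technical amplicon observation and propose no role for the enzyme in adding it.

Treat shortening as a separate question. Sequencing tends to underestimate length, so compare samples processed together and check the direction on a gel.

The evidence for this discrepancy is limited, its cause is unknown, and no correction factor exists. Your uridine may be real, and the new libraries will test that.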